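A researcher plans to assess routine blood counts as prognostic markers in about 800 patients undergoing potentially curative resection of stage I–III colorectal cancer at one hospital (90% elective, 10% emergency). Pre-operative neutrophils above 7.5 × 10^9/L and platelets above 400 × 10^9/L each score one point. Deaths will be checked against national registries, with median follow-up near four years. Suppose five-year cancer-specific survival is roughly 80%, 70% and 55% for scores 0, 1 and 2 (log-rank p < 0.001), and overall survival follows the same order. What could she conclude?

Neutrophils and platelets rise with systemic inflammation, and the log-rank test asks whether survival differs between the resulting score groups. Emergency presentation can both raise counts and worsen survival, but it involves only about 80 patients. If, roughly, their survival were 50% against 80% for elective patients, they would need to form over four-fifths of score 2 and a third of score 1 to create the whole gradient. That is unlikely, although they may steepen it.

She can conclude that higher scores predict poorer cancer-specific and overall survival in this cohort, with about 25 percentage points separating the extremes of five-year cancer-specific survival. Claiming independent prognostic value would require the usual adjustment for stage, age and presentation.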